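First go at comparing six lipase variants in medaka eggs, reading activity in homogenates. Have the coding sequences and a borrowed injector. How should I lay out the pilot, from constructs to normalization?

I would inject ef1αA-driven plasmids into the yolk at the one-cell stage and assay at about 24 hours. Homogenates capture protein made outside the embryo too, and this pairing can give roughly three times the activity of mRNA or cytoplasmic injection. Start with just your reference lipase and an inactive control, because the main risk is that the egg's own lipases and esterases swamp the signal.

- Clone all six under ef1αA in a Ds plasmid, with identical Kozak sequences and a C-terminal luciferase-EGFP fusion. The promoter matters, as β-actin gains nothing in yolk. If the fusion impairs your lipase, use a small tag such as HiBiT. Keep any signal peptide, and make the inactive control by changing the catalytic serine to alanine.

- Inject 2 to 4 nL of 10 ng/µL plasmid with 100 ng/µL Ac transposase mRNA, checking the RNA on a gel first. The gain may differ for lipases, so try your reference in both yolk and cell and compare homogenate activity. Remove the attachment filaments, hold the eggs in agarose troughs, and keep waiting eggs chilled. Practise with phenol red first, as the chorion is tough.

- Once you have clear signal with good survival, compare all six with the inactive and uninjected controls. Aim for three pools of ten healthy, fluorescent eggs per group, injecting about 60 since yolk injection kills a few more. Expect fluorescence mainly in the yolk. Repeat on three days in shuffled order, and incubate at 28 °C.

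- Crush each pool, yolk included, in 100 µL of cold 50 mM Tris, pH 8, with 150 mM NaCl and 0.1% Triton X-100. If signal is weak, go up to 40 eggs per 50 µL. Spin and take the liquid beneath the fat layer. Leave out PMSF and AEBSF, which can inhibit lipases.

- Measure initial rates with 4-methylumbelliferyl oleate at two extract dilutions, including a substrate-only blank. Short-chain substrates pick up more esterase background. Add any cofactor your lipase needs, such as colipase.

- Subtract the inactive control's rate, divide by luciferase or HiBiT signal from the same lysate, and express the result relative to that day's reference. Report activity per embryo too, but avoid normalizing to total protein, which is mostly yolk.

If background dominates, pull the enzyme down through a FLAG tag and assay it on the beads.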